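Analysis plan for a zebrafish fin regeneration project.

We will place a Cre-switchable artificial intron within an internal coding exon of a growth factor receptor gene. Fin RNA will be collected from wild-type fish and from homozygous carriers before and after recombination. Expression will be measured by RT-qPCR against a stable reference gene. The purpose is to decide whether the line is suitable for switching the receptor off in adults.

A quick reading from distant primers could wrongly declare the insertion harmless. They still detect RNA spliced from the inserted donor straight onto the next exon, which lacks the host exon's tail. An affected allele may lose that tail from a fraction of transcripts initially and nearly every transcript once recombined.

Our primary endpoint will therefore be the junction joining tail to next exon, expressed as 100 × 2^(−ΔΔCt) percent of wild type. Values below the distant assay will support skipping. We will select a site where tail loss shifts the frame and introduces an early stop. Findings vary among alleles and incidence is unestablished, so each line will be checked.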